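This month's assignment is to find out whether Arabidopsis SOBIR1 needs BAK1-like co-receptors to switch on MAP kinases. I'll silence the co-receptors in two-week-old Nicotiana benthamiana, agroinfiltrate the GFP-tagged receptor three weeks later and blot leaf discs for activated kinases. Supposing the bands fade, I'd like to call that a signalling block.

I should measure SOBIR1 first, immunoprecipitating it from equal total protein at about 40 hours. This silencing lowers transiently overexpressed SOBIR1 in N. benthamiana, and how far that explains weaker responses is unresolved.

If mine drops, I'll co-express it in unsilenced plants with BAK1 D416N, a kinase-dead variant that interferes with the native co-receptors, alongside wild-type BAK1 and neutral controls. At two days I'll immunoprecipitate SOBIR1, divide its phosphoprotein stain signal by its total protein signal, and recheck abundance. I'll claim a signalling role if phosphorylation and responses fall at comparable receptor levels.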